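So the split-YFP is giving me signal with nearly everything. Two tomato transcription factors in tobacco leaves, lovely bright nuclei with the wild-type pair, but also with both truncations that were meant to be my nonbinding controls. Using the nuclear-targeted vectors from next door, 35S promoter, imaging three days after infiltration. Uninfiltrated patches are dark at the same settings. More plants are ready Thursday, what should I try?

Your YFP halves are most likely assembling on their own. Three days of 35S expression, with both halves concentrated in the nucleus, encourages chance encounters, and assembly is essentially irreversible. Dark uninfiltrated patches don't control for that, so the wild-type signal can't yet count as an interaction.

On Thursday, lower the expression and look earlier. Try each Agrobacterium strain at an OD600 of 0.02, 0.05 and 0.2, leave out p19 if you use it, and image at about 24, 36 and 48 hours. That means booking the microscope for Friday and Saturday. Put the wild-type pair and controls on the same leaf, across at least three plants, and keep the settings fixed.

The most useful addition is an unrelated nuclear protein in the same vectors, paired with each of your factors, so ask next door whether they have one already in Agrobacterium. Empty vectors are weaker controls because the free fragments accumulate differently. Include a nuclear red marker if available, and measure the ratio of YFP to red in 30 or more nuclei per combination, chosen in the red channel. You want a condition where wild type is clearly above the controls.

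If the unrelated protein goes dark but the truncations stay bright, they may really still bind, through a remaining interaction surface or an endogenous bridging protein. Recheck the domain boundaries and consider interface point mutants. Blot any control that goes dark to confirm it is expressed, using tags or an antibody that recognizes the relevant YFP half.

If everything fades together, change the system. Your factors should reach the nucleus without the added NLS, and a single-plasmid ratiometric BiFC vector or a weaker promoter gives better control of expression. My preferred fallback would be split luciferase, which is reversible and works in the same leaves, or FRET-FLIM if you need to show that binding happens in the nucleus. Freeze spare infiltrated tissue as you go, since tagged constructs may let you check expression without another round of plants.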